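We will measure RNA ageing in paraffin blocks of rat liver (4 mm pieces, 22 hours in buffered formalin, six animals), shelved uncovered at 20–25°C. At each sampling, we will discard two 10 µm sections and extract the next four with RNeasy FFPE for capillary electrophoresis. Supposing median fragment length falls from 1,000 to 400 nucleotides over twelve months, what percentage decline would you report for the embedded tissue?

Discarding a couple of sections is a routine meant for ordinary paraffin blocks, where the cut face may have suffered from light, handling and air. It assumes that this extra damage is shallow and that the tissue beneath represents the block. Your blocks are that kind of material, and 4 mm liver pieces fixed for 22 hours should be reasonably evenly fixed and processed.

Still, you are sampling only 20–60 µm below an uncovered face, so I would ask whether you are measuring surface weathering. For that to mislead, oxygen or moisture would have to damage this layer much faster than the interior. Wax slows their entry but does not seal the tissue, and over months small molecules should diffuse well beyond tens of micrometres. Residual water and fixation-related chemical damage also act throughout the piece. A modest gradient is possible, but a well-preserved interior beneath a degraded skin is unlikely. A deeper set of sections at the final sampling would check this cheaply.

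Electrophoretic sizing, for its part, was developed on clean, unmodified RNA and assumes that mobility reflects length. Residual formaldehyde adducts and losses of very short fragments during purification make your medians operational values. However, the kit digests protein and reverses much of the modification, and 400 and 1,000 nucleotides both lie comfortably within its recovery range and the instrument's sizing range. With the same extraction and denaturation each time, these effects are unlikely to create or hide a 2.5-fold shift.

I would report a 60% decline in median extracted RNA fragment length, calculated as (1,000 − 400)/1,000, over twelve months in blocks stored uncovered at 20–25°C. State the sampling depth, and make clear that the figure describes fragment length, since RNA yield and amplifiability may change by different amounts.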